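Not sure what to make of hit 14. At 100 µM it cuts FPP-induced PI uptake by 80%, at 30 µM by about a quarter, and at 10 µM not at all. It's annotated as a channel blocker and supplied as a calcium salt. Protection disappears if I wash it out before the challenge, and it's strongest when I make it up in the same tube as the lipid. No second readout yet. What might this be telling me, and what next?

My best bet is that hit 14 is taking FPP out of solution. Protection is strongest on premixing and needs concentrations probably comparable to the lipid's, which suggests binding or coaggregation. The calcium counterion could precipitate FPP in a concentrated premix, though it adds little to a bath with millimolar calcium. Reversible channel block would also wash out, but wouldn't explain the premixing effect.

I'd test it in this order:

1. Substitute calcium chloride at matched calcium, using exactly the same mixing steps. If it protects, the counterion is responsible. Try the sodium salt or free acid too, if available.
2. Mix compound and FPP without cells, check for cloudiness, spin, and measure supernatant FPP by LC-MS against a lipid-only control. Loss indicates precipitation, though soluble complexes can escape this test.
3. Repeat the inhibitor curve at two or three FPP doses, adding them separately. Protection that tracks the compound-to-lipid ratio supports sequestration.
4. Confirm survival by LDH release or ATP, and add the compound to lysed cells with PI to exclude dye interference.

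If it protects with separate additions and FPP stays available, test unrelated blockers of the same channel, then a knockdown. Otherwise, drop it and run your other hits through the premixing comparison. Check its published potency too, because needing 100 µM of a nanomolar blocker argues against the annotated target.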